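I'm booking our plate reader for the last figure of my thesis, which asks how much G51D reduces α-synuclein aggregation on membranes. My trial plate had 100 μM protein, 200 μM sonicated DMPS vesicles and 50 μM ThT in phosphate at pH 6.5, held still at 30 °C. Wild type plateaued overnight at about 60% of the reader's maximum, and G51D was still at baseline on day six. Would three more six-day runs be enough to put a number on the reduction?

Day six is only 144 h, and under your conditions G51D can stay flat for around 200 h before it starts. Its rise is centred near 280 h, and by 400 h it can be at least 50 times brighter than wild type. Three short repeats could agree beautifully and still miss that reversal. Here is what I would do.

First, book 25 days. Set up 600 h of readings, one every 20 minutes, and commit to at least 400 h for both proteins. Add 0.01% sodium azide and seal a nonbinding plate with foil.

Second, turn the gain down until the wild-type plateau sits under 1% of the maximum, and leave it there. Your current setting would saturate before G51D reached twice the wild-type signal.

Third, record a circular dichroism spectrum on day zero, and set aside wells for spectra and electron microscopy at 200, 400 and 600 h. Include wild type, whose fibrils can keep changing after its fluorescence settles.

Fourth, review the plate from 400 h onward, stopping only if both proteins have risen and levelled. You could require each well's 12 h medians to span under 5% of its total rise across the latest 100 h, counting afresh after any new climb. That rule is sensible but unvalidated. At 600 h, keep going or mark unsettled wells as still rising or not detected.

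Fifth, replace your single number with each transition's midpoint and height, plus comparisons at, say, 100, 200 and 400 h. View individual wells on a log scale too.

Finally, verify any late rise with separately purified protein, a stronger β-sheet band near 218 nm and visible fibrils.

In the thesis, avoid equating brightness with yield, which needs a soluble-protein measurement. The expected timings come from a single laboratory, so let your own traces tell you whether to run longer.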